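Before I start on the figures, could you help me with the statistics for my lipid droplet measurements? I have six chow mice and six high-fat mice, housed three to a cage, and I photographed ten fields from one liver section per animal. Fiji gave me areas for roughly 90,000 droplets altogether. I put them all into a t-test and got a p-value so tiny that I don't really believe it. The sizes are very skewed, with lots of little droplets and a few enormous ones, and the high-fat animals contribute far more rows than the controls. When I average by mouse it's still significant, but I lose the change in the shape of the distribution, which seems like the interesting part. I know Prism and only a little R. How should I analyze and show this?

You're right to distrust that p-value, because droplets within a mouse aren't independent. You can keep the shape by calculating each mouse's median area, 90th percentile and fraction of lipid area in large droplets, fixing that cutoff before testing. Compare these in Prism with Welch's t-tests, six versus six, log-transforming the sizes and applying Holm-Šídák correction.

For the figure, bin log areas identically and convert counts to percentages within each mouse, which removes the row imbalance. Show twelve thin curves with group means overlaid, beside dot plots of the summaries. Check first that the enormous droplets aren't merged neighbors or vessels.

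Diet was assigned to only two cages per group, so mark cages with different symbols and state that limitation. If cagemates cluster, treat the p-values as exploratory.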